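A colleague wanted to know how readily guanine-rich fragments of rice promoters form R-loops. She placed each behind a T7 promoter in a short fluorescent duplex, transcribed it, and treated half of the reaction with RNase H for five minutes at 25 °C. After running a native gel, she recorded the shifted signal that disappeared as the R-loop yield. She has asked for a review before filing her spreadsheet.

These shifts arise when RNA stays paired with its template, displacing a strand that may fold into a G-quadruplex. Stable, short-looped quadruplexes can make R-loops partly resist mild digestion, so her subtraction may undercount some promoters more than others.

She should divide the sum of both R-loop bands by total DNA signal in the undigested lane. Both should vanish when ITP plus GMP replaces GTP, and run above an untranscribed, quadruplex-only marker. Because laboratories disagree about resistance, she should also run digestion time courses at 25 and 37 °C.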